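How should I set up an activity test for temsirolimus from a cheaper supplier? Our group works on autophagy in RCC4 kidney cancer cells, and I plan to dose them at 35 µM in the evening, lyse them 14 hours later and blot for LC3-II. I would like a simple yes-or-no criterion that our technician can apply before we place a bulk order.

**Best answer:** First find out which way a batch you trust moves LC3-II at your dose and harvest time. Active drug can weaken the band, as 40 µM temsirolimus does in RCC4 at 9–16 hours, so demanding a stronger band could rule out a good supplier.

Compare trusted drug with vehicle in three or more runs, all free of chloroquine, and give your technician the resulting limits. Place the order if the cheaper material changes LC3-II within those limits and phospho-S6 disappears with no change in total S6.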